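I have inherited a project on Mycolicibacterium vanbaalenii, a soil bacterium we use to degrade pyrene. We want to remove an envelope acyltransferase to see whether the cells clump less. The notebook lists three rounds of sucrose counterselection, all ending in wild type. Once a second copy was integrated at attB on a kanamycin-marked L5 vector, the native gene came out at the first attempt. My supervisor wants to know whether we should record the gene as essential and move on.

What have these plates actually measured? To be counted, a mutant had to arise, hold its own among wild-type siblings and survive sucrose. The extra copy could have helped at any of those stages without being needed for ordinary growth. A Fisher's exact test would tell me only that recovery differed. I don't know how often this pattern misleads, but it can hide a healthy null, so I need to try taking the extra copy away.

First I'll confirm that the native locus is deleted and that attB holds the only intact gene. Then I'll split a batch of competent cells from that strain. Half will get an empty hygromycin-marked L5 vector, and half will get the same amount of that vector carrying the gene, to show that replacement works in this species.

I'll plate on our usual medium at our usual temperature, with hygromycin alone. Kanamycin would select for the very copy I want to lose. The plates must stay in long enough for slow growers to appear.

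Next I'll patch for kanamycin sensitivity, since doubly resistant colonies probably still have the gene. PCR and a Southern blot must show that candidate nulls have no intact copy anywhere. Then I can compare verified swaps per microgram for the two vectors.

Similar yields would mean the gene is dispensable here, and I'd have the mutant we wanted. I would passage it without antibiotic, screen for vector loss, measure growth and clumping, and complement any change. Swaps with only the gene-carrying vector would support essentiality, which regulated depletion could corroborate. Very rare nulls would need sequencing for suppressors. If neither vector goes in, the test says nothing, and I'll use depletion if the resident copy won't exchange.

For today, my supervisor gets the counts and this sentence: "We recovered the deletion only with a second copy present, and have yet to test whether growth requires that copy."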